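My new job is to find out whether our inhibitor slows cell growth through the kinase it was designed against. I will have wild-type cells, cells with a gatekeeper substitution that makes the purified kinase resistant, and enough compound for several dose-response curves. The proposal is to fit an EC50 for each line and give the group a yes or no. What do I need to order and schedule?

Strong, specific resistance would give me an easy yes. Overlapping curves wouldn't give me an easy no, because the substitution may change more than drug binding. In Plasmodium falciparum, gatekeeper-mutant CDPK1 resists inhibitor but is only about half as active, and the parasites grow normally while being just as sensitive, or a little more so. Healthy cultures therefore won't vouch for my enzyme.

First I need both purified proteins and a separate substrate, so I can compare phosphorylation per amount of kinase. Autophosphorylation won't do, since it can survive when substrate phosphorylation has almost vanished.

I also need a second, independent mutant clone to expose clonal quirks, an unrelated drug to expose a general change in sensitivity, and a readout showing whether the kinase is inhibited in treated cells.

If the enzyme proves weak and the cells aren't resistant, I'll try our compound against likely backup kinases, in case the cells are leaning on one. I'll request the proteins and second clone today, and report no negative verdict until those checks are finished.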